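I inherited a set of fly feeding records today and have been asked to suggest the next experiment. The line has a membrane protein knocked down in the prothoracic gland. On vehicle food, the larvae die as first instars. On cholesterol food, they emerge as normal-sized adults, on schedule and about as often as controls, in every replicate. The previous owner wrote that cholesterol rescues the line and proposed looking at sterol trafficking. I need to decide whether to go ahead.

I would hesitate if rescue here meant undersized larvae stuck in the second instar. Extra substrate can coax that much from a generally feeble ecdysone pathway, and I would then need to compare precursors with ecdysone at the third instar.

But these animals become normal adults on time, which is far beyond a one-molt boost. Cholesterol alone supplies what they lack, so the straightforward reading stands. I will take uptake or trafficking as the working explanation and start by examining sterol distribution in knockdown and control ring glands.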